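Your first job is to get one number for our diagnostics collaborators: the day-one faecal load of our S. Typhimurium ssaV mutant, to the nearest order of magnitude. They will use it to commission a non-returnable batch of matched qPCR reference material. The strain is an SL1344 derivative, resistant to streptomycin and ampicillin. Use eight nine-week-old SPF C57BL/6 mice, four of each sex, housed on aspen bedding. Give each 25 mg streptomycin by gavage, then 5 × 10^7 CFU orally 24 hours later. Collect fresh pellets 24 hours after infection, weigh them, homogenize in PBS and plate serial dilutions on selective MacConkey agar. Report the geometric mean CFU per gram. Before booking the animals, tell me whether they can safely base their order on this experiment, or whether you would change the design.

Our first worry might be that an attenuated mutant will colonize poorly or erratically. Losing ssaV disables the SPI-2 secretion system, which matters mainly for intracellular growth and systemic infection. At 24 hours we are measuring growth in the gut lumen, in a niche opened by streptomycin, and that does not require SPI-2. Residual antibiotic should not hold back our resistant strain either. We would expect it to reach the usual plateau, typically around 10^9 CFU per gram, though the measurement will supply the actual figure.

Could we just be counting the inoculum passing through? Mouse gut transit takes hours, and Salmonella multiplies rapidly after pretreatment, so by a day the resident population should dominate. Regrowing microbiota and the mutant's weaker ability to sustain inflammation matter mostly on later days. Early colitis can make pellets smaller and wetter, but we weigh them, and differences in water content are unlikely to shift the result tenfold.

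Next we should ask whether eight mice are enough. With this dose and pretreatment, colonization is usually consistent, and neither sex nor aspen bedding gives us reason to expect a tenfold difference. Taking half a log as a typical standard deviation, our 95% interval would be about 0.4 log either side of the mean, or a factor of roughly 2.6. The eight counts will show the real spread, and the geometric mean is the right summary for it.

Finally, our collaborators will measure DNA while we count colonies. Dead cells and replicating chromosomes can raise genome copies above CFU, and extraction losses can lower them. That would matter for an exact copy number, but they have asked for the faecal load to the nearest order of magnitude. Viable counts from fresh pellets this early, with no antibiotic active against the strain, are a reasonable measure of that, and selective MacConkey lets us distinguish the pale Salmonella colonies from surviving lactose fermenters.

None of these concerns warrants a redesign, and I am confident the experiment is adequate for their order. We should book the animals, run it as written and give them the geometric mean in CFU per gram.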